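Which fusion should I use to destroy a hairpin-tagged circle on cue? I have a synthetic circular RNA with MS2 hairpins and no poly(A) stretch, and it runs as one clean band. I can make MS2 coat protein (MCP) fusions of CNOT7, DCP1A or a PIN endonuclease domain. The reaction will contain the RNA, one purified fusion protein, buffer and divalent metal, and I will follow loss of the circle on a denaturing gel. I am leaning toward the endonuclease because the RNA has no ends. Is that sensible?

Yes, use the endonuclease.

There is a setting where your reasoning would mislead you. Inside mammalian cells, tethered CNOT7 or DCP1A can strongly lower protein output from a circle, despite the absence of a cap or tail. They may do it by recruiting other decay or translational repression machinery, although the mechanism is unproven. Anyone silencing a circle in cells should therefore choose by measured repression.

Your tube, however, holds one purified protein and an RNA. There is nothing to recruit and no translation to repress. The band will disappear only if that protein cuts the backbone, so catalytic specificity is the right basis for choosing. CNOT7 needs a free 3′ end, and DCP1A is not itself a nuclease.

I would proceed like this.

1. Purify the MCP-PIN fusion alongside a version with an inactivating active-site mutation, using the same procedure for both.
2. Use the buffer and metal that your particular domain requires. Some PIN domains work much better with manganese than with magnesium.
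3. Hold the RNA concentration constant and titrate the protein. Take samples at time zero and at several later times, stopping each in EDTA and formamide loading buffer.
4. Run them beside untreated circle and a linear RNA of the same sequence. A single cut converts the circle to a full-length linear molecule, and further cuts give fragments.
5. Calculate the fraction remaining as the circle band's intensity at each time divided by its intensity at time zero, with equal loading.
6. Include a buffer-only reaction and the inactive fusion to reveal metal-driven cleavage or contaminating RNases. Also test a circle without hairpins, because high enzyme concentrations can cause cutting without tethering.

Choose the lowest protein concentration that clears the tagged circle in the time you need while largely sparing the untagged one.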